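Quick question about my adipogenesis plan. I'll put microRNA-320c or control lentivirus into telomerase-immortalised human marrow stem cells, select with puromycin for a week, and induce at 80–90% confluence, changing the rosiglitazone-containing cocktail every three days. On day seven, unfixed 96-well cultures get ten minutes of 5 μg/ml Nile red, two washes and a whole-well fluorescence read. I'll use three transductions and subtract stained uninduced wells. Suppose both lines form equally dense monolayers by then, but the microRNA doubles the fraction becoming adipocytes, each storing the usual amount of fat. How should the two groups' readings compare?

The signal begins with the total neutral lipid in each well, which is the number of cells multiplied by the adipocyte fraction and the fat per adipocyte. A microRNA that changed growth or survival could distort this, but cell number would have to differ substantially to mimic or erase a doubling. Equally dense monolayers remove that concern here, so the microRNA wells start with twice the adipocyte fat.

That fat must then survive medium changes, staining and two washes. Large, buoyant adipocytes can detach from unfixed cultures, selectively removing the cells being measured. At day seven, however, these cells generally hold multiple small droplets and remain attached. Gentle washing should lose few, and losing the same proportion from both groups would preserve the ratio. Without solvent fixation or extraction, the lipid itself stays in the cells.

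Nile red next distributes among droplets, membranes, plastic and the staining solution. It enters live cells within minutes, fluoresces weakly in water and largely stays in the droplets during brief aqueous washes. Dye depletion could compress the difference in very fatty wells, but is unlikely to hide a doubling in early monolayers at 5 μg/ml. Membrane and plastic fluorescence add a background that should be similar in both groups and mostly removed by subtracting stained uninduced wells. Reading yellow-gold emission, with roughly 485 nm excitation and 570 nm detection, further favours neutral lipid over membranes.

The microRNA-320c wells should therefore read about twice as high as the controls after subtraction, with a smaller ratio in the raw readings because both include background. The increase would reflect twice as many adipocytes, although the whole-well reading alone would not distinguish that from more fat in each one.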